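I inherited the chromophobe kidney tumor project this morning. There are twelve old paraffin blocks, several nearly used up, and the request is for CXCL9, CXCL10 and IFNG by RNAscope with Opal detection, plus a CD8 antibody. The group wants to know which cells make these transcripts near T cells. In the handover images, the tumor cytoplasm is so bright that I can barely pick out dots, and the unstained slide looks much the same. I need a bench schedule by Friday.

That glow calls for photobleaching in alkaline peroxide, so my real decision is when to do it. My instinct says early, while there are no probes to disturb. But the target RNA is already there, and bleaching before hybridization hurts the staining, most likely because the base breaks it down. IFNG will probably be sparse, so losing a few dots could turn a positive cell negative. I can't put the bleach last either, since it could wipe out the Opals.

That leaves the gap between AMP3 and the first HRP reagent. The finished trees should survive well enough for counting, and the vulnerable detection reagents will still be in their tubes.

I'll keep the pretreatment unchanged, with the kit peroxide block, target retrieval and protease. Then I'll hybridize and work through AMP1, AMP2 and AMP3, washing as normal. Near the end of AMP3, I'll mix fresh bleach to final concentrations of 4.5% H2O2 and 24 mM NaOH in PBS. After a short PBS rinse, the slides will lie flat in it for 30 minutes, in a clear dish on our white lightbox. I must rinse them really well afterward, first in sterile deionized water and then in wash buffer, or the residue may weaken HRP. Each of the three channels then gets its own round of HRP, fluorophore and blocker. CD8 follows, then DAPI and mounting.

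I shouldn't assume this is lossless. It has only slight, qualitative support from automated staining, and I'm working by hand. I'll start with serial sections from the fullest block, running POLR2A and dapB with and without bleach at fixed exposures. I'll proceed if background drops, POLR2A dots per cell hold and dapB remains clean. If I lose dots, I'll reduce the minutes and keep the order. I would drop the step if unbleached dots proved easy to count, though that looks unlikely.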